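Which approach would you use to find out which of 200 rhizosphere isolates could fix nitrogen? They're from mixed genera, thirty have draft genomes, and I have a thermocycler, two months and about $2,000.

I'd screen by nifH PCR, then confirm the positives by acetylene reduction. First search the thirty genomes for nifHDK and nifENB, which is free and may give you controls. Use Bakta annotations for this, since a DNA search with another species' genes can miss divergent copies.

Use PolF/PolR on boiled lysates (about 360 bp, annealing at 55°C, 30 to 35 cycles), with a known diazotroph and a 16S PCR to check each template. Retry negatives with the broader IGK3/DVV pair, and Sanger sequence the products, since degenerate primers give false bands. Allow about $1,000 and a month.

Spend the rest on acetylene reduction in semisolid nitrogen-free medium, through a lab with a gas chromatograph. Failing that, outsource 15N2 incorporation for your best few. Don't rely on growth on nitrogen-free agar, because many nonfixers scavenge traces of nitrogen.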